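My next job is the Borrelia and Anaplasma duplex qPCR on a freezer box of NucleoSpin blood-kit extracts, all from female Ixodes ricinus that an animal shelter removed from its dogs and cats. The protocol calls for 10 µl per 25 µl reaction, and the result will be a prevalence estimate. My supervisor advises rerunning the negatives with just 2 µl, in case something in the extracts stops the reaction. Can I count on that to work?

Yes, for recovering a strong signal. These extracts can block detection entirely at 10 µl, even those from flat ticks, and dropping to 2 µl restores detection of a strong spike. Stopping at 5 µl only makes failures less frequent.

What I can't expect is that it will find every light infection. With 10 copies in a 100 µl eluate, two 2 µl wells will catch a third at best. So I'll still begin with duplicates at 10 µl and keep those positives.

Since other labs' results are mixed, I also need to see how our box behaves. I'll take about 20 negatives from both hosts and a range of feeding stages, put both targets in the master mix, and compare each volume with a spike-only well. Failures and delays get scored separately for Borrelia and Anaplasma.

No inhibition means staying at 10 µl with spot checks. Inhibition at both volumes means trying more dilution or a clean-up, then respiking. If 2 µl clears it, everything negative for either target gets the rerun.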